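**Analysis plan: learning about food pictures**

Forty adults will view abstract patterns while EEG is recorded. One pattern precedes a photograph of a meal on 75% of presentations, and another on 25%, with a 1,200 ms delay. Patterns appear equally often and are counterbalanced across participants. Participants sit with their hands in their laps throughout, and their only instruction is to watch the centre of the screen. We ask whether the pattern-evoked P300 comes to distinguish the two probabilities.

We will compute each participant's mean P300 for the 75% pattern minus that for the 25% pattern, using all artefact-free trials at parieto-occipital sites from 300 to 600 ms. We will calculate this separately for each half of the session and report the late-minus-early change with a 95% confidence interval across participants.

This subtraction needs extra care when targets demand a quick response. Informed participants then prepare on only some trials, and the enhancement may follow that preparation, understating what they know. Such designs call for a contrast between cues at equal reaction times and another between fast and slow trials sharing a cue. Our participants simply watch, so there is no response to get ready for, and the ordinary contrast is appropriate.

A growing difference will be read as acquired sensitivity to the probabilities, although a null result will not establish an absence of learning. Support for the preparation account varies across laboratories, and anyone adapting this plan to a speeded task should check it directly.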